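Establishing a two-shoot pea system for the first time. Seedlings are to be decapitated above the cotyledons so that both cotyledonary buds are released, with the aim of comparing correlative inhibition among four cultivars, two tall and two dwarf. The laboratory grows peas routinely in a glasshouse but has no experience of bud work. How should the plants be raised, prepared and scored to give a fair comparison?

Decapitate all four cultivars at the same developmental stage, follow both shoots over time, and compare how unequally they grow. Raw lengths would mostly reflect the difference between tall and dwarf plants.

Sow about 60 evenly sized seeds per cultivar across three batches, aiming for 25 to 30 usable plants each. Use one seed per 9 cm pot of free-draining compost, only about 1 cm deep, because pea cotyledons stay underground and their axils must be accessible. A vermiculite covering brushes away easily. Aim for 20 °C days, 15 °C nights and 16 hours of light, in randomised blocks spaced so that tall plants cannot shade dwarfs.

At roughly seven days, once the hook has straightened, cut the epicotyl with a clean razor about 5 mm above the cotyledons. The cut must be below the first scale leaf, or its bud may take over. Avoid damaging the cotyledons, which feed the shoots, and water from below. Buds should be visibly growing within a week. Remove any extra shoots as they appear, and mark the pot so that each shoot keeps its identity.

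Measure both shoots from base to apex every two days for two to three weeks, and count their expanded leaves. Divide the longer length by the sum of both, giving 0.5 for equal shoots and nearly 1 for complete dominance. Compare cultivars when the leading shoot has a set number of leaves, say three, with batch as a block. Also record whether the weaker shoot has stopped growing, and take final dry weights as a check less dependent on internode length. Report plants that release only one bud separately, since discarding them could hide strong dominance.

Run ten plants per cultivar first to learn the timing. In a few unequal pairs, cut off the dominant shoot: renewed growth of the weaker one confirms that it was inhibited rather than injured. With only two cultivars of each height, differences cannot safely be attributed to dwarfism itself.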